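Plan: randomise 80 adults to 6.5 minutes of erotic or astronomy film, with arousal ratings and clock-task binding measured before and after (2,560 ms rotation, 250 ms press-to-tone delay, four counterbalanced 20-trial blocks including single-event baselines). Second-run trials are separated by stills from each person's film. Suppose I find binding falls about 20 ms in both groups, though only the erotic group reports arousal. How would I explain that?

Your readout is where people remember the clock hand being at a press or tone, relative to their judgement of that event alone. It responds to attention, prediction and reporting strategy, and 20 ms is only about three degrees of rotation. If arousal did nothing, both groups would change by whatever repeating the task does, which is the pattern you describe.

The stills could contribute, since they appear only in the second run and might distract people or alter the pacing. However, they accompany baseline trials too, so any general shift in timing judgements subtracts out. They would have to affect press-plus-tone trials differently from single-event trials by about 20 ms. That is possible, but a large selective effect from pictures shown between trials seems less likely than one from repetition. After 80 trials, people may be better at judging one event while ignoring the other, or less attentive to the tone they cause, and neither change would cancel. Counterbalancing blocks does not remove this difference between runs.

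Could both films have produced arousal that the ratings missed? The astronomy film would need to match the erotic film's effect on binding despite clearly different ratings, and nothing you have measured suggests that.

I would report a decline common to both groups, most likely from practice or fatigue, with no evidence that sexual arousal changes binding. The randomised test is the group-by-time interaction, and its confidence interval will show how large an arousal effect you can exclude. Show action and tone binding separately, with their baselines, to locate the change. This design cannot separate repetition from film viewing or the stills, so offer that explanation as provisional. Putting neutral stills in the first run would remove the procedural difference, and a no-film retest group would test repetition directly.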